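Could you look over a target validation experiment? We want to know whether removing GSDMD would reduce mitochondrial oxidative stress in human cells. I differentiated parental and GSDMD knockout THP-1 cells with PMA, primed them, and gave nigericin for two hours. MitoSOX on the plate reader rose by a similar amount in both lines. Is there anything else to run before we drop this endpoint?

Repeat the comparison with and without 5 mM glycine first. Nigericin bursts parental cells, so their wells may contain fewer, brighter cells that add up to the knockout reading. Glycine holds those cells together while GSDMD pores keep working.

Give both lines glycine an hour before nigericin, include unstimulated partners for every condition, and maintain it during staining, washing and reading. Collect medium for lactate dehydrogenase (LDH) before adding dye, and express release as 100 × (sample − unstimulated)/(fully lysed − unstimulated). You need parental release to fall to roughly the knockout value. This matters especially in THP-1 cells, because the approach rests on sparse mouse evidence. If a gap remains, use less nigericin or stop sooner.

Stain with 2 µM MitoSOX for 30 minutes at 37°C, rinse gently, and measure at 510/580 nm. Normalize each blank-corrected value to its unstimulated partner, then test the two-way ANOVA interaction between line and glycine over independent repeats. If parental cells pull ahead once protected, the endpoint is worth keeping.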